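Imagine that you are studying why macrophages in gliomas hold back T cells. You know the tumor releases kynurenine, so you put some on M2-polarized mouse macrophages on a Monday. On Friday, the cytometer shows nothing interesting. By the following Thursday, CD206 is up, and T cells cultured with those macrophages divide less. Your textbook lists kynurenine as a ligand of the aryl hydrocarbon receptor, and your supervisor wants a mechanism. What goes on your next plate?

Macrophages metabolize kynurenine to quinolinate, so after ten days your dish contains a signal you never pipetted. Go straight to the textbook receptor and you risk giving kynurenine credit for its product's work.

Draw a plate with three columns: vehicle, kynurenine and quinolinate, with both metabolites at 20 µM. Now give it two rows. The top gets solvent, and the bottom gets UPF648 to stop kynurenine 3-monooxygenase, the first enzyme on the way. Read CD206 and T-cell suppression around days six and ten, and use mass spectrometry to make sure the drug really lowered quinolinate.

What should you expect? Along the top, quinolinate gets there first. Along the bottom, kynurenine fails but quinolinate still succeeds. That bottom row is your strongest argument. If kynurenine succeeds there too, look for direct signaling or another branch.

Only then ask about receptors. We think secreted quinolinate stimulates NMDA receptors, causing Foxo1 loss and lifting a brake on PPARγ. That receptor claim leans on pharmacology and does not rule out the textbook receptor, so knock each down yourselves.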